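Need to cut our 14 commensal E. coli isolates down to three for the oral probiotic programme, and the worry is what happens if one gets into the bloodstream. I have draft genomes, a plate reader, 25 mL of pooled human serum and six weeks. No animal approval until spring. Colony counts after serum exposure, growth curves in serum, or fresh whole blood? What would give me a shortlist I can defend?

Use colony counts after serum exposure, backed by the genomes, then test the finalists in whole blood. Counts measure killing directly, whereas growth curves cannot separate killing from stasis, and whole blood is too variable for a first screen.

- In week one, screen the genomes with VirulenceFinder and AMRFinderPlus, and assign phylogroup and sequence type. Drop isolates with transferable resistance, pks, hlyA, cnf1 or diarrhoeal virulence genes, and those from bloodstream lineages such as ST131, ST73, ST95 and ST69. Two or more of pap, sfa/foc, afa/dra, kpsM II and iutA should also count heavily against an isolate.
- Grow each isolate and control in both LB and M9 with 0.4% glucose, adding only required supplements. Some strains are killed after growth in LB yet multiply in serum after minimal medium, which may better reflect cells leaving the gut.
- In weeks two to four, expose washed mid-log cells at about 10^6 CFU/mL to 80% serum in 100 µL at 37°C, diluting in buffer with calcium and magnesium. Spot plate dilutions at 0, 1 and 3 hours on three separate days. Pair each with heat-inactivated serum (56°C, 30 minutes), and include K-12 and a known serum-resistant strain. Even with all 14 in both media, this uses about 16 mL.
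- In week five, test the best five in fresh blood from three donors, if your approvals cover it, to add phagocyte killing. Use hirudin, since EDTA blocks complement and citrate and heparin interfere. If blood is unavailable, use a second serum pool. Run antibiotic MICs alongside, leaving week six for repeats.

Fix the pass mark beforehand. I would require at least a two-log drop by three hours in every run from both media, with no rebound and no killing in heated serum. Choose three that pass, have clean genomes and remain susceptible to standard bacteraemia treatments. Many commensals resist serum, so if too few pass, rank the rest on genomes and whole blood and report that limitation. The shortlist supports lower risk, with safety still to be tested in spring. If you can, repeat the serum assay then on uncultured cells from the faeces of monocolonised mice.

Before starting, freeze the serum at -80°C in single-use aliquots and check that it kills LB-grown K-12, because some pooled serum has little complement activity left.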